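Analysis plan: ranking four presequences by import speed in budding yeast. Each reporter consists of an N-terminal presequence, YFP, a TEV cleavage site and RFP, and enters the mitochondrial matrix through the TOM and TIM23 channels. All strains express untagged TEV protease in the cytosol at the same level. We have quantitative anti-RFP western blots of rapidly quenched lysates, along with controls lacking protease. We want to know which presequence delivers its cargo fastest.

TOM and TIM23 pass cargo as an unfolded chain, so a bound protease should be left outside. Blots become misleading with peroxisomes, which import folded complexes and probably admit protease that keeps cutting. There we would need to image RFP location and weight brightness by compartment volume. Here, import should end the reporter's exposure, so the blots will serve. For each lane, we will divide uncleaved reporter signal by the sum of uncleaved and released RFP signals, average across replicates, and rank the presequences with the highest protected fraction first.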